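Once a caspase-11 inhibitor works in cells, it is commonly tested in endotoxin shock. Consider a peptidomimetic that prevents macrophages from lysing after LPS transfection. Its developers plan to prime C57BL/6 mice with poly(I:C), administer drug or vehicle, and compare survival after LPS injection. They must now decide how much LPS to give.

A dose that spares most Casp11−/− mice is tempting, but it may spare primed Tlr4−/− mice as well. Inhibiting either protein then looks the same. The proper challenge is the lowest that consistently takes primed Tlr4−/− animals to humane endpoints, with follow-up exceeding two days, while leaving Casp11−/− animals some advantage. Evidence for the exact threshold is limited, so investigators should pilot both knockouts alongside wild types near 25 mg/kg in PBS. Most Casp11−/− mice will also succumb there. Modest rescue, around a quarter, is the price of an interpretable experiment.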